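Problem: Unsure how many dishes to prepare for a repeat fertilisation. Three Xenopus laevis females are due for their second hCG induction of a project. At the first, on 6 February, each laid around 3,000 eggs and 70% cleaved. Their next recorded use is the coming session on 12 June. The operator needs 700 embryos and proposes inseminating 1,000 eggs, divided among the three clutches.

Solution: Go ahead with 1,000 eggs, since 700 / 0.70 = 1,000. An extra allowance is advisable when females are re-induced just seven days after ovulating. Egg numbers then hold up, but cleavage may slip to around two-thirds of its earlier level, although that decline is less certain. February to June is a full four-month rest, so these frogs count as rested and their previous proportion is a reasonable estimate. As usual, keep the clutches separate, look for cleavage early and top up if necessary.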